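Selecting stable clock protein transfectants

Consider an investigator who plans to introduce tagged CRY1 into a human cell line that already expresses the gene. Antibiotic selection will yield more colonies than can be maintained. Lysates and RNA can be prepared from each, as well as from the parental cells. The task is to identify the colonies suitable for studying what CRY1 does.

Total CRY1 protein need not rise in a working line. In MDA-MB-231 cells it can fall below the parental level, even with over tenfold more CRY1 mRNA and repressed targets. Keeping only stronger lanes would discard such a line, and other hosts warrant checking for this.

Before rejecting clones, look for the tagged band above endogenous CRY1. Measure total protein and mRNA of the target DBP in several independent clones against empty-vector controls, to distinguish transgene effects from clonal variation. Where DBP falls reproducibly without extra protein, retain those clones.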